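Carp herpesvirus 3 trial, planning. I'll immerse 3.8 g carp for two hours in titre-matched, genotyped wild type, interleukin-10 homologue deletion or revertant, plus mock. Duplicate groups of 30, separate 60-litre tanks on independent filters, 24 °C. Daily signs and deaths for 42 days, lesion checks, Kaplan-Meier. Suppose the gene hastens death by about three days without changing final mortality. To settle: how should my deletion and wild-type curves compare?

Your virus starts as genotyped, titre-matched stock, so each bath should deliver a comparable dose of the right strain. Some enters through the skin, and the rest stays in the water or loses infectivity, with no obvious reason for that split to depend on a secreted cytokine homologue.

Infected fish then shed virus, which could reach another tank. To erase the difference, wild type would have to reach the deletion fish early and abundantly enough to overtake an infection already established by immersion. Separate tanks and filters remove the main route, leaving splashes and equipment as small, late sources. Healthy mocks and deletion-spanning PCR on a few dead fish would confirm that this stayed negligible.

Shed virus can also infect tankmates that escaped the bath. That may lengthen the tail of each curve, but it is still the assigned strain. Deaths then become daily counts, which resolve a three-day shift, and 42 days at 24 °C should leave few late deaths unrecorded.

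You should therefore see the deletion survival curve fall about three days later than wild type, then level off at about the same plateau. The revertant should follow wild type, and the mocks should stay near 100%. The curves will separate during the main wave of deaths and rejoin afterwards, so compare time to death or restricted mean survival. Day-42 mortality will miss the effect, and a log-rank test may understate it if many fish survive.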